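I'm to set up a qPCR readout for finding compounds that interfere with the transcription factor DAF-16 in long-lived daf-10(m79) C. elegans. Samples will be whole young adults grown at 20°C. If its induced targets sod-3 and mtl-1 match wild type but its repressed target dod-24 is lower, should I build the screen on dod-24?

Flat sod-3 and mtl-1 are normal for these samples, and most of this mutant's longevity still requires DAF-16, so the project stands. However, its dod-24 decrease requires the nuclear receptor DAF-12, and I can't assume it needs DAF-16 too.

I'll measure dod-24 in wild type, daf-10, the daf-16(mu86) null and the double, with at least three biological replicates. Then I'll test the daf-10-by-daf-16 interaction by two-way ANOVA on reference-normalized cycle thresholds. I'll screen with dod-24 only if that shows a smaller decrease without daf-16.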